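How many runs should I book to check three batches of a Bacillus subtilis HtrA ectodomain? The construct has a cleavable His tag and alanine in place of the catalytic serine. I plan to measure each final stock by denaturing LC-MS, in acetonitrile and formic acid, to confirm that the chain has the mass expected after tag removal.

**Best answer:** A mass measured on an inactivated variant calls for a pause, since a change aimed at activity can also affect association. An HtrA ectodomain that is monomeric as wild type can purify mainly as a Ser→Ala hexamer. Nobody knows why, and resting states must therefore come from the wild type, even if the mutant has been stripped of ligands.

That only matters when the answer depends on subunits staying together. Your mutant may well assemble, but denaturation separates the chains, and each weighs the same whatever it belonged to. Book one run per batch, with the usual blanks, and compare each mass with that calculated for the untagged mutant.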